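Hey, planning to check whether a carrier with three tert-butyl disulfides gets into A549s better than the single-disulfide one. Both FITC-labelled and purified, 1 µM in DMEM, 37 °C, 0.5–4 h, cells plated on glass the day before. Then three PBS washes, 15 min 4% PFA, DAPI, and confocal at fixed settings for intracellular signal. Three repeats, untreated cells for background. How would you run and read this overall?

I'd run it as you've planned. If the three-disulfide carrier gives consistently more background-subtracted fluorescence inside the cells, you can read that as better uptake under these conditions.

Run both carriers side by side in each repeat, at say 0.5, 1, 2 and 4 h, with the same cell density and medium. Set the confocal on the brightest sample so that nothing saturates, choose fields in the DAPI channel, and take short z-stacks so you can measure the cell interior away from the surface. Outline cells in transmitted light, measure mean intensity in roughly 50 to 100 per condition, and subtract the untreated value. Plot both time courses and compare them using the three repeat means as your replicates.

Could the fluorescein be doing the entering or sticking itself? To change your ranking, it would have to contribute substantial signal, and more for one carrier than the other. Fluorescein is mostly a dianion at the pH of the medium, crosses membranes poorly and washes off readily, so little should remain from 1 µM after three washes. The reactive isothiocyanate has been consumed in conjugation, and purification removes leftover dye. Both carriers also bear the same label, so any small contribution it makes is shared. It isn't a credible explanation for a clear difference between them.

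When you read the curves, a steeper early rise means faster accumulation, and a higher 4 h value means more carrier has been taken up and retained. Report the ratio between carriers at each time, with its spread across repeats, wherever both are clearly above background. Overlapping curves would mean that the extra disulfides give no detectable advantage at 1 µM, while a consistently higher curve for the triple version makes it your better carrier for entering A549s.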